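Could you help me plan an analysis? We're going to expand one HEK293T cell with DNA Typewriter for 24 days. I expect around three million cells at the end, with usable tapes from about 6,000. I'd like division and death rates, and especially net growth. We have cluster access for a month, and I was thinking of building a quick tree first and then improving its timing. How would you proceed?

I would drop the two-stage idea. If you fix a UPGMA topology and re-date it with SciPhy, the constant-rate growth estimate in this system more than doubles, implying implausibly fast doubling. The assigned times are responsible, though the reason they go wrong hasn't been established. Don't assume a better starting tree would make it safe.

First, draw about 1,000 of your cells at random. That many takes roughly two weeks, whereas all 6,000 may not converge.

Second, run SciPhy in BEAST 2 so that topology and branching times are inferred together. Use an editing rate for each tape, let insertion probabilities differ, and fix the origin at 24 days. Confirm that the chains converge.

Third, have the constant-rate model estimate the sampling fraction. Entering 1,000 over three million would reduce growth by about a sixth and leave you roughly tenfold short of your count. The fitted fraction will be around an order of magnitude below the counted one. Report it as an effective value, since it could be absorbing uneven cell recovery or changes in growth.

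Fourth, subtract death rate from birth rate to get r. Compare exp(24r) with the actual count, and ln(2)/r with your usual doubling time. Three million cells would mean about 0.62 per day, or 27 hours per doubling. If you also fit time-varying rates, a fixed fraction leaves little shortfall but makes early growth unrealistically fast, so inspect the doubling time in every period.

If your cluster allocation falls through, build UPGMA from order-aware distances, multiply all branches by 24 divided by the root height, and fit a birth-death-sampling model with the times locked and the fraction estimated. You'll get a broadly similar topology and slightly higher growth, but branchings up to several days earlier, so leave node dates out.

With a month available, start the joint run on day one.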